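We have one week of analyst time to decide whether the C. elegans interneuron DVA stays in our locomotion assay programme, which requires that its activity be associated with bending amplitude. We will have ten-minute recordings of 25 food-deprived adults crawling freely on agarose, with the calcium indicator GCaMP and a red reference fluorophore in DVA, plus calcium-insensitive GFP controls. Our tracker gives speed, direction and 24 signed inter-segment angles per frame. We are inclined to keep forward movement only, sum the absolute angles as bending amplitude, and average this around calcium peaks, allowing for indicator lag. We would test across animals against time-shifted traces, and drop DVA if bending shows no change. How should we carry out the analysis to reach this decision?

Movement can create false calcium peaks as DVA shifts in focus, and those would naturally line up with bending. Your red reference and GFP animals cover that, provided they go through the same analysis. Slow, autocorrelated signals could also produce chance associations, but time-shifted traces and testing across 25 animals deal with those.

Keeping only forward movement discards reversals, which is sensible because a change of direction could alter both calcium and posture. It should cost you little as long as deep forward bends stay in and averaging windows never span the gaps.

The larger loss comes when 24 signed angles become one sum. A crawling worm carries a travelling wave, so as one region straightens another bends, and the total absolute angle changes little through the cycle. If DVA responds whenever one region bends strongly to one side, its peaks could track the depth of that bend while your average stays nearly flat. The sum also merges regular undulation with turning curvature, so a rise in one can offset a fall in the other. Neither lag correction nor shuffling recovers that information. Since DVA is stretch-sensitive, I consider a false negative a serious possibility, though I cannot say which pattern you will find.

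The existing angles let you separate these cases within the week. Principal component analysis gives a leading pair of components describing the wave, whose combined radius measures undulation amplitude, while the remaining posture approximates turning. Averaging signed angles over short anterior, middle and posterior stretches preserves local dorsal and ventral bend depth.

I would therefore keep your peak-aligned design, but apply it to undulation amplitude, turning amplitude and regional dorsal and ventral bend depth. Fix those measures and the lag window beforehand, and compare against the largest standardised effect in each time shift to control multiple testing. Keep DVA if an association survives and exceeds the GFP controls, and drop it if the confidence intervals exclude a useful effect throughout.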